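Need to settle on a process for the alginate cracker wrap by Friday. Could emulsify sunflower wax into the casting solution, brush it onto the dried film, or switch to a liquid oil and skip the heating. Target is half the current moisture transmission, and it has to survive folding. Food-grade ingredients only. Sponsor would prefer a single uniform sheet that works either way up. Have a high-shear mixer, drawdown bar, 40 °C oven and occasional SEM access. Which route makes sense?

I'd emulsify the sunflower wax into the casting solution. It has the best chance of giving you one foldable sheet that works either way up, though halving transmission will need testing. Brushed wax usually gives a better barrier, but it is one-sided and cracks at creases. Liquid oil folds well but is less likely to reach your target.

Start with 2% sodium alginate, plus glycerol at 30% of alginate weight. Try wax at 10, 20 and 30% of alginate weight, with food-grade polysorbate 80 at about a tenth of the wax weight. Sunflower wax melts at around 75 to 80 °C, so bring the solution, wax and mixer head to 85 to 90 °C. Homogenize for three to five minutes at around 12,000 rpm, then let the bubbles rise briefly, as prolonged heating thins alginate.

Draw down about 1.5 mm onto a level plate with raised edges and dry at 40 °C. Cast promptly to limit wax rising and making the faces differ. If either face still comes out waxier, homogenize longer or increase the alginate to 3%.

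Cast all three levels and your current film today, leaving two days for conditioning at about 50% relative humidity. Run triplicate desiccant cups against 75% humidity, which saturated salt provides, and record thicknesses. Test each face outward, and include pieces folded as the wrap will be, since an invisible crack can still leak.

Use any SEM time on both faces, since fracture images can miss wax layers. Your alginate may have none, but before calling it uniform, cast a test piece with Sudan III in the wax and check a cross-section by light microscopy for colored bands. The dye isn't food-grade, so keep it away from food equipment.

Choose the lowest wax level that passes after folding. If it cracks, replace about a quarter of the wax with sunflower oil or try more pliable beeswax, since extra glycerol raises transmission. If you narrowly miss the barrier target, cast thicker. If you miss badly, fall back on a thin beeswax coat on both faces, which is layered but still reversible.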